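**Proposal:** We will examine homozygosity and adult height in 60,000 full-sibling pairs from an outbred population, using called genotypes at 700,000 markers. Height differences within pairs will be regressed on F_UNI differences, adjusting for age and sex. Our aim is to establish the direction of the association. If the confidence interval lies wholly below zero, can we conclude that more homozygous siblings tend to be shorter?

**Review:** Family background is the obvious objection, but comparing siblings controls for it. There is also a noisy predictor, and such noise draws slopes towards zero. F_UNI can understate inbreeding depression in this way, probably because chance homozygosity at common SNPs says little about rare recessives. Anyone estimating its size should use F_ROH, from homozygous runs over 1.5 Mb, and check it against F_UNI, as labs' findings are mixed.

This proposal, though, asks only about the sign of a clearly nonzero slope. Dilution can neither create that slope nor reverse it. The conclusion would follow, and I recommend proceeding with F_UNI as written.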